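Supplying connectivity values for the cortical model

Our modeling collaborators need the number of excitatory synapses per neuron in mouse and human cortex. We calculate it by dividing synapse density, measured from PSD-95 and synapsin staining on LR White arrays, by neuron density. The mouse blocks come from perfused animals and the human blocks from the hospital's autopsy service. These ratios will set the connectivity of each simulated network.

1. Replace K28/43 if it is your PSD-95 clone. It labels mouse arrays but barely labels autopsy synapses, so the human network would come out falsely sparse.
2. Test its siblings K28/77, K28/74 and K28/37 on several donors' blocks, seeking puncta beside synapsin on adjacent sections. Mouse staining cannot reveal this failure.
3. Count both species with one passing clone and confirm any shortfall with another, since clones differ in detection.
4. Send the ratios with a caution, because evidence is thin and even working clones may undercount autopsy synapses.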